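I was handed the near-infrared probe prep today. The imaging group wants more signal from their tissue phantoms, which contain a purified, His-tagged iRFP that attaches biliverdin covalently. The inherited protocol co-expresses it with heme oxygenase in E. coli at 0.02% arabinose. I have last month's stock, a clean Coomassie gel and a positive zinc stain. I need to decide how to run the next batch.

Most people would add more arabinose to get more protein. But I need loaded chains, and faster synthesis probably just outstrips the biliverdin supply. Strongly induced smURFP can be roughly four-fifths empty, yet mostly filled, beyond one pigment per dimer, at a tenth of the inducer. That is slender evidence for an iRFP, so I need my own titration. The zinc stain gives me no fraction.

I will grow flasks at 0.02% and 0.002% and submit both products for denaturing intact LC-MS. After summing over both forms' elution and deconvoluting, I will take holo/(apo + holo), with holo about 583 Da heavier and ionization assumed similar. That number and the yield will decide the protocol.

If the gentler batch is well loaded, I can try topping it up. I will shake 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C, then repurify on nickel. I want to see less apo signal and more chromophore absorbance per milligram before handing it over.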